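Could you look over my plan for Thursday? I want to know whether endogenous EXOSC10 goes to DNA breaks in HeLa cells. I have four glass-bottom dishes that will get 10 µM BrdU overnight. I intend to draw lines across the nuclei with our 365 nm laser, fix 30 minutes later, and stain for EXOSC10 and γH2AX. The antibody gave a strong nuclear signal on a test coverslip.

Add actinomycin D to 40 nM one hour before you irradiate, using 2 µL of a 40 µM stock per 2 mL of medium. Most of your strong signal will be in nucleoli, which outshine the stripes and probably leave little EXOSC10 free to reach them, so your current plan could miss real recruitment. This dose preferentially inhibits RNA polymerase I and releases the protein into the nucleoplasm. Confirm that shift in unirradiated cells. Resist using more drug, because doses that also inhibit polymerase II impair recruitment.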